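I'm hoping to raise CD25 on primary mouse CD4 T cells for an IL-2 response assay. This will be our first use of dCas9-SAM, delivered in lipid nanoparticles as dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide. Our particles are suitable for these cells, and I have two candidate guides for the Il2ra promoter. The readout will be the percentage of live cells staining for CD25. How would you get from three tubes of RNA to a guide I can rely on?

Your two main decisions are how much MPH to add and what to compare the guides with. In J-Lat cells, too much MPH can activate the HIV reporter without a targeting guide. That hasn't been established for host promoters or mouse cells, but a comparison with untreated cells alone would leave you unable to separate a guide's effect from that of the mix.

1. Use a dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1. A batch with 20 µg of guide takes 16 µg of dCas9-VP64 mRNA and 125 ng of MPH mRNA. This ratio activates CD25 in Jurkat cells and resting human CD4 T cells, so I would go straight to it without a preliminary titration.

2. Make three batches that differ only in the guide, using your two candidates and a scrambled guide that also has MS2 loops.

3. Dose replicate wells equally from one cell preparation, and leave some untreated. A reasonable opening dose, borrowed from resting human cells, is 800 ng per 100,000 cells.

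4. Stain on days three and six. The human cells show only a modest rise by day three and reach roughly a quarter positive by day six. Your numbers may differ, but don't discard a guide for a small early response.

5. Subtract the scrambled percentage from each candidate's percentage to get the guide's contribution. Separately, compare scrambled with untreated to see the background.

6. If the scrambled batch raises CD25, turn down MPH first. Put each RNA in its own particles and dilute the MPH alone, testing targeting and scrambled guides at every step. Then package them together at a ratio that keeps activation with little background, and titrate the total amount. If background remains, look into the RNA dose, the particles and the scrambled sequence.

7. Once the scrambled wells sit near the untreated ones, keep that formulation and take the guide that most clearly outperforms them into your IL-2 assay.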